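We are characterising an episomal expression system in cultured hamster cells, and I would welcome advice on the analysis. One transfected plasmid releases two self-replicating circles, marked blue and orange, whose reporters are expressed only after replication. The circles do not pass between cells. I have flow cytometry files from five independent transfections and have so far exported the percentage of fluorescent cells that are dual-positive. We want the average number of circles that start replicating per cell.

Export all three fluorescent quadrants and estimate the founder number jointly with the colour share. For each transfection, call the blue-only count U, the orange-only count O and the dual count D. The blue mean is ln(1 + D/O), and the orange mean is ln(1 + D/U). Add them to obtain λ, then divide the blue mean by λ for its share.

Your exported percentage gives only a lower bound. Circles delivered together need not establish equally, and a weak colour depresses dual positives even when founders are plentiful. With a split near 85:15, treating it as even can lose about half of λ. Such skew occurs with linked plant replicons, but whether yours behave that way is unknown. Comparing U with O will show you.

Report the share, λ and the mean per fluorescent cell, λ/(1 − exp(−λ)), resampling whole transfections for intervals. Collect enough events to populate the smaller single-colour quadrant well.

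The calculation assumes independent Poisson founding, which uneven DNA uptake could violate. Check co-delivery with non-replicating reporters, and see whether λ holds across a tenfold DNA range and with separate plasmids.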